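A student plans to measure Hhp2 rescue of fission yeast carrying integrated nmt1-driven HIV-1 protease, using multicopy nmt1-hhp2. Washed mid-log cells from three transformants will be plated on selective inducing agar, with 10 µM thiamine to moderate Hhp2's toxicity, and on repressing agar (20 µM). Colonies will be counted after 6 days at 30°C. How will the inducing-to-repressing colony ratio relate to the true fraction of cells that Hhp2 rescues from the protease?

The obvious reading is that repressing plates count all viable cells, inducing plates count those that survive the protease, and their ratio gives the fraction rescued by Hhp2.

That requires the protease to be expressed on the inducing plates. Both genes use nmt1, however, so thiamine added to restrain Hhp2 also restrains the protease. Partial expression requires roughly tens of nanomolar thiamine, and repression is essentially complete at a few micromolar. At 10 µM, both genes are off, just as they are at 20 µM. Cells will form colonies because they make too little protease to be killed, and an empty-vector strain would grow equally well.

To measure rescue, the student should express hhp2 from an independent, moderate promoter, induce the protease without thiamine, and confirm that empty-vector controls die.

As designed, the obvious reading fails. The ratio will be close to 1 whether or not Hhp2 protects, overstating any incomplete rescue and giving no information about the true rescued fraction.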